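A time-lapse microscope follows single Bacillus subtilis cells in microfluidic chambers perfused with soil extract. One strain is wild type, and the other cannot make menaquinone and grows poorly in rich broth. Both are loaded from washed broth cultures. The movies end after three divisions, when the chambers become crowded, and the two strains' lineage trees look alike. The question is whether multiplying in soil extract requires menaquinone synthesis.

Consider what produces a lineage tree. Each founder arrives with an amount Q of quinone, which perfusion does not rinse from its membrane. The molecules are reused, so without synthesis or uptake, each descendant holds about Q/2^n after n divisions.

Growth continues until this share reaches Qmin, the minimum needed in soil extract. Setting Q/2^n = Qmin gives n = log2(Q/Qmin). An eightfold excess thus covers the whole movie. Poor growth in broth does not exclude that excess, since broth may demand more quinone.

The equation suggests two remedies. First and most important, lower Q by growing founders in defined medium with a menaquinone dose that caps yield but preserves viability. Second, observe more divisions in larger chambers. Prepare both strains with ample menaquinone too, to control for the medium, and perfuse every preparation with and without a separately titrated supplement.

Arrest confined to depleted mutants and prevented by the supplement points to a masked requirement. This dilution model is idealized, so check whether lower preculture doses bring earlier arrest.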